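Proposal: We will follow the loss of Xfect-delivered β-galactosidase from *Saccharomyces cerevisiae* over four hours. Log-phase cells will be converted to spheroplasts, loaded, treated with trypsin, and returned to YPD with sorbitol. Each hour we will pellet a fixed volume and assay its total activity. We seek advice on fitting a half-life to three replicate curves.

Review: Dilution by growth, the familiar objection, doesn't arise because you count total activity per volume of culture.

Before fitting anything, consider that you weaken the container in order to fill it, then measure how well it keeps its contents. Preparative damage outlasts the step that causes it, and it buys nothing if the cargo could have entered regardless. Here, each spheroplast that breaks removes enzyme from the pellet. Your fit would count this as degradation and return too short a half-life.

You needn't accept that risk. Although nobody knows how it passes the wall, this very large enzyme reaches similar levels in intact cells and spheroplasts when Xfect carries it. Delete the digestion.

If you need more starting signal, compare PBS with salt-free 10 mM MES, pH 6.0, at both early and mid-log phase, assaying free enzyme in each buffer too. Early-log cells in MES give more than double the standard PBS result in *Candida utilis*, though that is only a starting point for your species. Then fit each replicate separately, using walled cells loaded under the best of the four conditions.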